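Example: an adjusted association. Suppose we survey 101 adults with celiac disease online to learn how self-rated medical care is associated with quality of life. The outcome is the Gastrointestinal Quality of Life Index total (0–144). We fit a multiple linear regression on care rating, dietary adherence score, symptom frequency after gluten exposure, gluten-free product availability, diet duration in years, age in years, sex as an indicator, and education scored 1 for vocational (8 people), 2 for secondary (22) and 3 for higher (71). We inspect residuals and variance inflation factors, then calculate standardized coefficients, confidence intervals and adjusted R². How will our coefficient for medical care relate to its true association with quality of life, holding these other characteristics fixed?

The coefficient should be a reasonable, approximately unbiased estimate of the adjusted association among people like these respondents, landing above or below it through sampling error. It gives the difference in quality-of-life points per step in care rating, with the other characteristics held fixed.

Scoring education as 1, 2 and 3 assumes equal steps between levels, which may be untrue. To distort the care coefficient, however, the departure from equal steps would have to be strongly related to both care rating and quality of life. The single term already captures most of the contrast between the 71 people with higher education and the rest, and any remaining misfit mainly concerns eight people. Separate indicators would be unlikely to move the care estimate appreciably.

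Eight predictors and 101 respondents leave 92 residual degrees of freedom, which is adequate. With modest collinearity, the standardized coefficient should have a 95% interval of roughly ±0.15–0.20. We can report it with that interval as the adjusted association between perceived care and quality of life.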